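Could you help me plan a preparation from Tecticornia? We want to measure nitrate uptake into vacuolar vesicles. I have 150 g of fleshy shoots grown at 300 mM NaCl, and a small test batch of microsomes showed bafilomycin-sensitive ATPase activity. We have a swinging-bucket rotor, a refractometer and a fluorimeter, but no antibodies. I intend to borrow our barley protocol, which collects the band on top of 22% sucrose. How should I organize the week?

Spend the first two days finding where your tonoplast bands. The barley protocol assumes that it is lighter than 1.09 g/mL. In shoots of a related plant, Salicornia bigelovii, it lies at an estimated 1.11–1.13 g/mL, or 26–31% (w/w) sucrose, so most would sink through your step. That evidence covers one species and does not establish pumping activity, so let your own measurements decide.

1. Measure the osmolality of the shoot sap and match your grinding buffer to it with sucrose. Fix EDTA and magnesium levels across runs, since attached ribosomes make endoplasmic reticulum denser.
2. Load microsomes from part of the harvest onto a continuous 20–45% sucrose gradient. Spin at 100,000 × g for about 14 hours at 4°C.
3. Take twelve equal fractions and read their percent sucrose by weight, w. At 20°C, density in g/mL is about 0.998 + 0.0038w + 0.000017w².
4. Assay each for bafilomycin-sensitive ATPase (tonoplast), vanadate-sensitive ATPase (plasma membrane) and chlorophyll (thylakoids). Include endoplasmic reticulum and mitochondrial markers, because deeper cuts risk more contamination.
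5. Work out each fraction's share of total tonoplast activity alongside its activity per milligram. A clean fraction may contain very little of what you need.
6. Pool the peak. For the main harvest, pour one step just lighter and one just denser than that peak, and collect their interface.
7. Leave out carbonate washes and urea, which open vesicles and inactivate pumps. Before measuring uptake, confirm that ATP drives fluorescence quenching that bafilomycin blocks and ammonium reverses.

If you cannot book an overnight spin, try 22–24% over 32–34% sucrose at 100,000 × g for two to three hours, and take the band between those layers. This is an untested starting point, so save the upper band and pellet until you have assayed all three.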